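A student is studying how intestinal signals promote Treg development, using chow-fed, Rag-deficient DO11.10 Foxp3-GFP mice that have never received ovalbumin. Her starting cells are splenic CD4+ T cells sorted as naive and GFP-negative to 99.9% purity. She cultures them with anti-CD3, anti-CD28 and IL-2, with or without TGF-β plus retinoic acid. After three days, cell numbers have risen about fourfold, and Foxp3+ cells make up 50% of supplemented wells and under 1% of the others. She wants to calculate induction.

The calculation follows from the two ways a Foxp3+ cell can arise in a well. It either descends from a Treg that was plated or comes from a cell that switched Foxp3 on.

Let N be the number plated, p the starting Treg fraction, g the net expansion of those Tregs and G the net expansion of the whole culture. If C cells at harvest derive from conversion, the final fraction is

f = (Npg + C)/(NG).

The share due to conversion is therefore f − pg/G.

The subtracted term matters when the starting material is an intact mouse or unsorted gut cells. Ovalbumin-naive mice of this strain can surpass wild type in intestinal Treg percentage, although Tregs are essentially absent from the thymus and rare in the spleen. That population is partly diet dependent and looks thymic by Helios, Neuropilin-1 and DNA demethylation. It is not found consistently across laboratories, so anyone sampling the gut should check untreated animals for each tissue and diet.

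Here, however, the student plated sorted naive GFP-negative cells. Existing Tregs were removed, and the wells provide no continuing exposure to gut contents. The ordinary comparison is valid.

1. Take p from the sort purity, which makes it at most 0.001.

2. Bound the carryover. Even if contaminating Tregs expanded a generous 32-fold, pg/G would be 0.001 × 32/4, or 0.8 percentage points. That is negligible beside 50%.

3. Subtract the unsupplemented value from the supplemented value. The supplements add about 49–50 percentage points.

4. Calculate yield as NGf. This gives about two Foxp3+ cells per cell plated. Because cells divide, f describes the harvested population and is not the fraction of starting cells that converted.

5. Average replicate wells within each donor, then summarize across donors.

She can report new Foxp3 induction, with no need for additional diet groups or Treg depletion.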